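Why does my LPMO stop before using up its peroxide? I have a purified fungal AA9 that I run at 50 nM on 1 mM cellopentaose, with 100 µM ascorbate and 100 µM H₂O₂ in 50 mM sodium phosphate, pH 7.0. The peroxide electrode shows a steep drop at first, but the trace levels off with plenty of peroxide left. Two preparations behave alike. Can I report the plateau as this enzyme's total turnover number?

Such traces arise when enzyme dies mid-reaction or reductant runs out, and your buffer may contribute. In some LPMOs, phosphate hastens inactivation during peroxide-driven turnover and slows copper reduction about tenfold. Your steep start cannot exclude either effect. Each reduction supports roughly twenty cleavages, so with abundant soluble substrate, slow reduction barely shows.

Repeat the reaction in MOPS and Bis-Tris at matched pH and temperature, and compare three things separately.

For lifetime, record complete curves and add fresh enzyme at the plateau. Renewed peroxide consumption indicates inactivation.

For initial rate, compare the earliest slopes, diluting the enzyme if they are unresolved.

For reduction, vary ascorbate from 25 to 800 µM, then vary cellopentaose. A buffer gap that widens as either falls suggests that re-reduction has become limiting. Anaerobic stopped-flow fluorescence can measure reduction directly.

Report initial rate and total turnover separately, naming the buffer, and apply no blanket correction. The evidence covers very few enzymes at pH 7, and some LPMOs may barely respond, so let this comparison decide for yours.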